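When you train the gene finder SNAP on 500 to 1,000 curated genes, including more flanking DNA makes its exon predictions worse. Lengthening each flank from 250 to 1,000 bases costs up to about ten percentage points of both exon sensitivity (the share of real exons predicted exactly) and specificity (the share of predicted exons that are correct). That is enough to cancel the gain from quadrupling the training set. GlimmerHMM responds differently: its exon scores barely move. Sharing one flank length seems harmless because the genes are identical, but it can handicap one program.

One untested explanation is that longer flanks distort SNAP's model of the DNA between genes. Another is that errors in the exported files cause genes to be mislabeled or rejected.

Set the flank length for each program. In Toxoplasma gondii, with 500 to 1,000 training genes, use 250 bases on each side for SNAP and 1,000 for GlimmerHMM. Sharing 250 bases costs GlimmerHMM little exon accuracy, but with 1,000 training genes it loses roughly five points of per-nucleotide accuracy. Even with short flanks, expect SNAP to get more than half of the exons wrong.

For other genomes, other programs or larger training sets, compare lengths:

1. Export identical genes with flanks of 250, 500 and 1,000 bases. Repair wrong coordinates and rejected genes, since shared faults can hide differences.
2. Train each program on each export, repeating with three gene samples.
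3. Score within curated genes on a chromosome excluded from training, requiring both exon boundaries to match.
4. If one length wins by more than the variation between samples, use it, although this does not identify the cause. Otherwise, keep your usual length.

The effect is established on one T. gondii chromosome for flanks of 250 to 1,000 bases, and other genomes or programs may favor different lengths. SNAP's penalty is small with only 250 training genes. Its whole-gene accuracy barely changes, so that score can hide the exon loss. Long flanks are fine for GlimmerHMM in this genome. Skip flank tuning for pretrained or self-training models, because you export no training genes. When you do supply the genes, choose the flank length for each program.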